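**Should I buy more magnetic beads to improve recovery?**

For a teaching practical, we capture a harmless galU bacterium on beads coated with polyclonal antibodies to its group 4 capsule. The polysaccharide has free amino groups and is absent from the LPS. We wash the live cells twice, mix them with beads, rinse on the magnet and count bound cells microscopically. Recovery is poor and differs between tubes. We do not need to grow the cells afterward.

Antibody capture depends on antigen staying attached to the cell, and your capsule is probably slipping off. Extra beads would not prevent that. Take the first gentle pellet straight into 0.5% formalin in plain PBS, rotate overnight at room temperature, and wash before adding beads. Although aldehydes attack amino groups, that reaction likely fastens the capsule down and need not abolish polyclonal binding.

The benefit for beads is an extrapolation from staining. Check recovery with and without fixation, confirming that polymer-negative cells and unrelated-antibody beads still give little capture.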